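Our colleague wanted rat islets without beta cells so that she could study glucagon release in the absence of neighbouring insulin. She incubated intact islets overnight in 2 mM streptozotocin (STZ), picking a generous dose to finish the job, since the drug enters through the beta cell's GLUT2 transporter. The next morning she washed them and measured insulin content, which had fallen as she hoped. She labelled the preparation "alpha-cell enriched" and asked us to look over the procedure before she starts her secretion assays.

The label is not yet justified, because insulin would also fall if every cell had died. GLUT2 uptake makes STZ selective in culture only within a narrow dose range. In intact mouse islets exposed for 16 hours, expect selective beta-cell loss near 1 mM but death of nearly all cells, non-beta included, at 1.5 mM. Switching to cytokines would not help, since the usual mix kills both populations.

Those doses rest on limited mouse evidence, so she needs her own rat titration.

1. Rest the islets for 24–48 hours. Treat 70–100 per condition for 16 hours with vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved STZ.
2. Include 1.5 mM STZ with 10 micromolar olaparib, present from three hours beforehand. This PARP inhibitor protects mouse islets, and rescue here would show that the assay can detect protection.
3. Photograph the islets to check for disintegration.
4. Disperse them with trypsin and pool them with their culture supernatant, which holds shed dead cells.
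5. Apply a fixable viability dye brighter than beta-cell autofluorescence, then fix, permeabilise and stain for insulin. Add counting beads and run flow cytometry.
6. Exclude debris and count living beta cells, living non-beta cells and all dead cells. Leave the dead unclassified, since dying cells can lose their markers.
7. Express each group as a percentage of all cells, including the dead. For each type, relative survival is its living percentage after treatment divided by its living percentage in vehicle. Use the beads to check that recovery was similar.

The deciding number is non-beta survival. She should accept a dose only if this stays near one while beta-cell survival falls, and go lower if both fall. She may have to settle for partial depletion. Otherwise, weak glucagon release could simply mean that her alpha cells are dead.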